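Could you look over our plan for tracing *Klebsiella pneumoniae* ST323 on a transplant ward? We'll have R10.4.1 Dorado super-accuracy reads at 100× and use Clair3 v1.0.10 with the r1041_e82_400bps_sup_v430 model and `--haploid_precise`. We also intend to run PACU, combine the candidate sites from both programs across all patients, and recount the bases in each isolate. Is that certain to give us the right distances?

No. It is the right first attempt, but it remains unproven. In your setup, Clair3 calls some true SNPs heterozygous and the flag silently removes them. PACU detects such sites, so consult it before equating absence with reference.

When recounting, rescue only variants that dominate both strands with normal coverage and unique mapping, and mark unclear bases N. Keep mapping as your default, but test it and your assemblies against Illumina, as neither always comes out ahead. Go ahead, and cross-check patient links near your cutoff in polished assemblies.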